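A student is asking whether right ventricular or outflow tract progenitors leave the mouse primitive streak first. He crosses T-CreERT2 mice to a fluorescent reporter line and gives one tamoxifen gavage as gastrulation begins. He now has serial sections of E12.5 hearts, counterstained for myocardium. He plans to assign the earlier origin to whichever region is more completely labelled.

**Why could his ranking be backwards?**

Recombination reflects driver strength as well as timing. Tamoxifen lasts at least a day and T starts weak, so later cells can label roughly three times as completely.

**Would gavaging a day before T appears fix this?**

No. Fading drug would meet little Cre, marking few cells without necessarily sparing later ones.

**What should he do instead?**

He should delay dosing across litters and compare labelled area divided by total myocardial area between regions within each heart. The region that loses label first left first.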